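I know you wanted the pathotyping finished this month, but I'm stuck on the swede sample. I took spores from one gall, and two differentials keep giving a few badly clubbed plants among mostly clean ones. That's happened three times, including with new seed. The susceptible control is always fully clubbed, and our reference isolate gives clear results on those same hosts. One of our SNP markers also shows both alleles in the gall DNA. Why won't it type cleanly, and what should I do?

Your gall most likely contains more than one pathotype, with a minority able to attack those two differentials. Resting spores are haploid, so two alleles suggest a mixture, and your controls and new seed argue against a host or assay problem.

Take spores from the clubbed plants of each differential separately and reinoculate both hosts at 10⁷ spores/mL, alongside the original inoculum and susceptible control. Much heavier clubbing after six weeks would confirm it. Meanwhile, run your SNP marker on those galls, since a shift towards one allele would be an early clue.

For clean types, raise several isolates from both the original and selected galls, each from one rinsed, spore-packed cell. These infect far more reliably than single spores and usually give nearly pure isolates. Use fresh galls grown on susceptible canola, as swede may behave differently, and check each isolate with your marker and any others mixed in the parent. That will take a few months, so this month, report the sample as a probable mixture, with the plant counts.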